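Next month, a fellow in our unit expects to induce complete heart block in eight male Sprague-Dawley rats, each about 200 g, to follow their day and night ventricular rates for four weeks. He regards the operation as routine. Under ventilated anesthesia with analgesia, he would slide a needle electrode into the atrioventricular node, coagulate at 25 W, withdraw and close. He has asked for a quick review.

Replace the needle with a polished, blunt 0.8 mm tip, and keep it on the heart's surface. At his setting, embedded needles often stick in these rats and cause fatal bleeding, whereas surface contact leaves most blocked for a month. He should position it between the aorta and the fat pad at its root, without touching the vessel, and coagulate for 3 seconds at 25 W.

Because the needle's record varies between labs, our own outcomes should decide. Approve a few animals first, tally bleeding deaths and four-week block, and release the remainder if both are satisfactory.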